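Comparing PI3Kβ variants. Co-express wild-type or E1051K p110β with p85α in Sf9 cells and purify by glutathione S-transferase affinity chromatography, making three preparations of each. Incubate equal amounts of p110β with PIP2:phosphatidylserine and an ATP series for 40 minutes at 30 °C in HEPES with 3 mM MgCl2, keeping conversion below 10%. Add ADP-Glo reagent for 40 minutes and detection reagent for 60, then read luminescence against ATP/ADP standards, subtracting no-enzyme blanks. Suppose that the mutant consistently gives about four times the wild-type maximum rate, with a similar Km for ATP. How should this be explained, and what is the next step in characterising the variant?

Let's start with what ADP-Glo relies on. It suits a clean, soluble kinase that makes one ADP per phosphate transferred and meets its substrate freely in solution. We have a regulated heterodimer, purified in one step, working on a membrane, so we should ask how well those assumptions hold.

First, could the ADP come from something other than lipid phosphorylation? Insect chaperones can co-purify, PI3Ks hydrolyse some ATP on their own, and a no-enzyme blank removes neither contribution. But to explain our result, the extra hydrolysis would have to be three times the entire wild-type signal, follow the mutant through three preparations and have a similar Km for ATP. That is a lot to ask of a contaminant. Intrinsic hydrolysis is usually a minor share of turnover on a good substrate such as PIP2 with phosphatidylserine, so it is also unlikely to account for a fourfold difference.

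Second, what does our maximum rate mean at a membrane? We saturated ATP, but held the lipid fixed. An enzyme that spends more time productively bound to vesicles will show a higher apparent maximum even if its chemical step is no faster. This could supply much of the effect, but it would still be real activation. It is also plausible, since E1051K swaps a negative charge for a positive one in the C-terminal part of the kinase domain, a region involved in autoinhibition and membrane engagement.

So we should read E1051K as a gain-of-function variant with about fourfold higher apparent turnover and little change in its ATP dependence, probably through relieved inhibition or better membrane engagement. Next, we express wild type and mutant at matched levels in cells and measure PIP3 or phospho-AKT after serum starvation, checking that a PI3Kβ-selective inhibitor reverses any increase. For mechanism, we can then titrate lipid, including zero, with and without an activating phosphotyrosine peptide.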